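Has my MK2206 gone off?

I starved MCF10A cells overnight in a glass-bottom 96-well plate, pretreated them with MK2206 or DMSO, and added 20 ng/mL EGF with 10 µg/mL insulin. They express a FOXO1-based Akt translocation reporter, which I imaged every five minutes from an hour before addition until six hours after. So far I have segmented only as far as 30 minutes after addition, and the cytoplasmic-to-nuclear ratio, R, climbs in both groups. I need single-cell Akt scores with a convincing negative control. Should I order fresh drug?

Segment the rest of the movie first. An early climb is expected here even when Akt is completely inhibited. For roughly an hour after EGF and insulin reach starved MCF10A cells, something besides Akt helps move this reporter out of the nucleus. Other kinases are the likely cause, though their identity is unconfirmed.

If your drug works, the treated traces will come back down and stay low while the DMSO traces remain high. The early DMSO response contains the extra export too, so avoid scoring its peak. Subtracting the starting ratio won't help, since the stimulus itself creates the artifact.

Here is how to get your scores.

1. Complete the controls on your next plate. You need unstimulated wells and stimulated wells with DMSO, MK2206 or a distinct inhibitor such as ipatasertib. Use the lowest dose of each drug that gives its full effect.
2. For each condition and frame, find the population median change from baseline, ΔR. Calculate f(t) = ΔR_drug(t) / ΔR_DMSO(t).
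3. Begin scoring where f stays close to zero for both drugs. For your existing movie, 90-360 minutes is a sensible provisional choice. The one-hour figure rests on one construct and culture setup, so check it against your curves.
4. Cut any dividing cell's trace about 75 minutes before R plunges at mitosis, because that plunge reflects morphology.
5. Take each cell's median R over the common window and subtract its median over the hour before addition.
6. Verify that drug-treated cells score around or below unstimulated ones. Also add inhibitor to a spare well during the plateau, which should pull R down.
7. Look for DMSO traces piling up at a maximum. Strong stimulation can hide differences for 4-8 hours, in which case use less growth factor or a longer recording.

Suspect the stock or dose if treated cells stay elevated well beyond the first hour. A phospho-PRAS40 blot can test inhibition independently, even at 30 minutes.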